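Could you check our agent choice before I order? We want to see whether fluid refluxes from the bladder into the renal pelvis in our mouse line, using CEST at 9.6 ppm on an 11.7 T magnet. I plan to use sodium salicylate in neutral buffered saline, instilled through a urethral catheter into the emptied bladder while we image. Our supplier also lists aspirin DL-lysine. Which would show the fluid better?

Order the sodium salicylate. Aspirin DL-lysine deserves a trial when the dose goes into a vein, because blood and liver esterases rapidly convert it, and it can then give stronger kidney contrast than salicylate itself, apparently through better delivery. Your catheter places the agent directly in the space being imaged. There is no delivery through blood to improve, and aspirin in that fluid would remain largely unconverted and silent during filling.

Start by confirming that a tube of your instillate gives a clear peak at body temperature. In the animal, collect a B0 map, unsaturated references and baseline images at ±9.6 ppm, using 6 µT for 3 seconds and a 10-second repetition time. Fill at controlled pressure while repeating those offsets.

Compute one minus the ratio of the +9.6 ppm image to the reference, then subtract the baseline value. Refresh the references and B0 map as filling shifts the anatomy. Look for enhancement in the renal pelvis, using the bladder as your positive control and muscle as your negative control.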